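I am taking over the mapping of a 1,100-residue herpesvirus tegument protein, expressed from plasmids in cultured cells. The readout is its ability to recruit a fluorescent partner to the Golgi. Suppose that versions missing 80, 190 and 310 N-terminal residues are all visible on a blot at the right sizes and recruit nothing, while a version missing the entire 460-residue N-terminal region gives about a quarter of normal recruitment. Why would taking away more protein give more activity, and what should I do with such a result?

I should not throw this out as impossible. Partial function can return as a terminal deletion lengthens, as it does with one construct of herpes simplex virus pUL37. Every cut creates a different protein, and my three shorter versions could share a defect that the longest lacks.

The reason is unknown even in that case. Shorter cuts might disturb folding or expose an inhibitory domain, or the recovery might be a peculiarity of the construct. I cannot assume that a tidy domain boundary explains it, since the working pUL37 deletion cuts into a domain.

What I can settle is whether my result repeats. I will assay two independent clones of the long deletion beside wild type, empty vector and one inactive shorter version, with an immunoblot. I will score recruitment as a percentage of wild type, even if the protein's distribution looks odd.

If both clones reproducibly beat empty vector, I will call the region dispensable for recruitment in this assay, give the percentage, and leave the mechanism open.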